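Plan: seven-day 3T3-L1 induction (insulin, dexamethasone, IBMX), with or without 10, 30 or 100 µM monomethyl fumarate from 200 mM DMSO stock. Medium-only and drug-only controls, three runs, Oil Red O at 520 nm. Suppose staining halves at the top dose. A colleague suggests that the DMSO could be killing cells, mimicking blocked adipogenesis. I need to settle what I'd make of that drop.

Absorbance at 520 nm reports the Oil Red O retained in a well, mainly in neutral lipid. It can fall because cells store less fat or because fewer cells remain, so the colleague's mechanism is possible in principle and depends on the dose.

Diluting a 200 mM stock to 100 µM is a 2,000-fold dilution, giving 0.05% DMSO. The lower doses contain 0.015% and 0.005%. These cells routinely tolerate 0.1%, and substantial effects on differentiation or survival generally require roughly 1% or more. The solvent would have to eliminate about half the lipid-bearing cells at around a twentieth of that concentration, which is implausible even over seven days. If the drug were inactive, the top-dose wells should stain essentially like those given induction mixture alone. A matched vehicle well would document this, but is unlikely to alter the interpretation.

Toxicity from monomethyl fumarate itself is a separate possibility. It is much less reactive towards thiols than dimethyl fumarate, however, and 100 µM is ordinarily tolerated. The drug-only wells would reveal gross toxicity on inspection, although their low Oil Red O signal would say little about survival. Cell loss or detachment sufficient to halve staining in induced wells should also be obvious under the microscope before dye extraction. Reduced adipogenesis would instead leave a continuous sheet of cells with fewer or smaller droplets.

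With that sheet intact, the drop should be read as monomethyl fumarate inhibiting adipogenic lipid accumulation by about half at 100 µM, or somewhat more once the uninduced background is subtracted. An intermediate response at 30 µM would strengthen the reading, although its absence would not overturn it. Killing by 0.05% DMSO is not a credible explanation for an effect of that size.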